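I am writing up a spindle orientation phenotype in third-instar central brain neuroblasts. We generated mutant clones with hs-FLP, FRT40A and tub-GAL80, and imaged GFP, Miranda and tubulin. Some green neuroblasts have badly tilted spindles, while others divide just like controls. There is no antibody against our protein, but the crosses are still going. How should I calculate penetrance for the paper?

GFP is your only evidence of genotype, and these are central brain neuroblasts. Such cells can silence tub-GAL80 without recombining and pass that state to their daughters. Some of your correctly aligned spindles may therefore belong to heterozygotes, which would make a simple percentage understate penetrance.

The best remedy is to put a GAL4-independent marker, such as ubi-RFP, distal to FRT40A on the GAL80 arm. True clones lose it and silenced lineages keep it. Score RFP without knowing the spindle angles, calculate penetrance among RFP-negative clones, and state how many clones you rejected. A normal spindle is never grounds for rejection.

While building that stock, raise unshocked siblings on the same food, at the same temperature and to the same age. Count neuroblast clones per lobe, including empty lobes, and divide by the induced rate to estimate the false fraction, f. Penetrance is then roughly (observed frequency − f × control frequency)/(1 − f), provided heterozygotes are normal and heat shock leaves background unchanged. Bootstrap over brains, and show this beside the raw figure as a sensitivity analysis.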